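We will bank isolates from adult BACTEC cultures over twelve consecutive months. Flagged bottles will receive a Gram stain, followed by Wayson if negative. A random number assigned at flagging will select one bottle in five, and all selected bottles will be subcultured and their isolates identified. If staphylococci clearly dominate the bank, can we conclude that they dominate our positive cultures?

Seasonal bias is the obvious concern, but a full year covers it. The paired stains suggest another, since tests with a common blind spot leave an unrepresentative residue. Among bottles negative on both, yeasts can account for about half of the growth, far above their ordinary share.

That enrichment requires smear results to decide which bottles are included. Here a random number decides, and an invisible yeast has the same chance of entry as an obvious coccus. The conclusion would hold, within sampling error.

1. Select and subculture the bottles as drafted.
2. Calculate each group's share of the isolates, with a confidence interval.
3. Report those shares as estimates of the laboratory's overall mix.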